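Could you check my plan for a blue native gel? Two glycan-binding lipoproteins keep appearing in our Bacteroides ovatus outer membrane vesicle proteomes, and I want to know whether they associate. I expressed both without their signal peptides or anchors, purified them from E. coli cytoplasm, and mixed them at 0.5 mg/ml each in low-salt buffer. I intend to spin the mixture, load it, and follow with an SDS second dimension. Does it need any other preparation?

No, go ahead as planned. Detergent extracts of whole vesicles can smear, possibly because dissolved membrane lipid survives the clearing spin, and those can benefit from washing on a 100 kDa ultrafilter. Your proteins were purified in soluble form from cytoplasm, so they carry no vesicle lipid to wash out.

Spin the mixture cold, add your usual native loading buffer, and run it beside each protein alone. A new band in the mixture that separates into two vertically aligned spots in the second dimension would support an association.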